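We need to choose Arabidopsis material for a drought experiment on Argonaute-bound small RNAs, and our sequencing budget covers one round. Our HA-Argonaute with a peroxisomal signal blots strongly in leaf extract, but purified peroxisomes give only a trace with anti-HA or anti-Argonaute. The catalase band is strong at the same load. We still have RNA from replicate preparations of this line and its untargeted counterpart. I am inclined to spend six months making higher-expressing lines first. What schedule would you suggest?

Test that stored RNA before rebuilding anything. Efficient delivery by an HA fusion is compatible with exactly those blots, including the weak anti-Argonaute signal. Probe for a microRNA that your Argonaute binds. If it consistently reaches peroxisomes only in the targeted line, while both leaf extracts contain it and catalase recovery matches, start the drought experiment with these plants. Repeat the fusion blot with increasing peroxisomal loads above that used for catalase, and report the difference. This behavior is documented for very few proteins, so if cargo is absent too, treat import as unproven.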